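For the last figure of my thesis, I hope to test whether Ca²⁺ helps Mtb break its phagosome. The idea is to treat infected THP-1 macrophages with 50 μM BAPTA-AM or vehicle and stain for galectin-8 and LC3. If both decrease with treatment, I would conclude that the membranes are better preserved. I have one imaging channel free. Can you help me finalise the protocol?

Use that channel for galectin-3. In this system, your BAPTA-AM dose wipes out galectin-8 recruitment and sharply reduces LC3-positive structures while phagosome damage carries on. You would see both decreases and reach the wrong conclusion. Galectin-3 is still recruited.

1. Infect at MOI 2, with ΔRD1 alongside as a damage-deficient reference.
2. After 2 hours, add 50 μM BAPTA-AM, vehicle or 50 μM EGTA-AM, which preserves galectin-8 recruitment.
3. Fix 30 minutes later and stain the same cells for both galectins and LC3.
4. Most importantly, define damage by galectin-3 in all groups, irrespective of the other two stains.

Some damaged phagosomes will escape this count. You should also expect more galectin-3 labelling with BAPTA-AM, though it isn't proven to mean leakier membranes. If it instead falls along with galectin-8, test leakage directly, starting with preloaded dextran release.

Make galectin-3 the damage panel of your figure, and put galectin-8 and LC3 in their own panels as responses to chelation.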